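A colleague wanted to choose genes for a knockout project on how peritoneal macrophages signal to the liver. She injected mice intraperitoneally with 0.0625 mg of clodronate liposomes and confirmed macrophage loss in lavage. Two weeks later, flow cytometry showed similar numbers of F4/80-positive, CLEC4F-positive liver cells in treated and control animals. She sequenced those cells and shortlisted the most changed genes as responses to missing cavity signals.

Her shortlist may describe newly arrived cells. Even this dose reaches the liver and removes most Kupffer cells within 24 hours. Their monocyte-derived successors gain F4/80 and CLEC4F while initially lacking TIM4, so matching counts can conceal different populations.

Before ordering knockouts, she should count F4/80-high, CD11b-intermediate liver cells against controls at one day and two weeks, then measure their TIM4-positive fraction. Early loss followed by TIM4-negative recovery indicates replacement. She should call a gene responsive to cavity signals only after independent support, such as its correction when purified cavity macrophages are returned.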